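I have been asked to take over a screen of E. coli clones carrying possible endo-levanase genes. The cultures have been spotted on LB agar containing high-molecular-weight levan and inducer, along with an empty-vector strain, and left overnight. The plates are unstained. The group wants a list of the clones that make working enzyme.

First I need to define a positive. My instinct is to look for clearing, but partly digested levan can scatter more light than the intact polymer. A very active clone might show nothing but a cloudy halo, and I would wrongly cross it off.

I will therefore give turbidity and clearing separate columns, and shortlist any clone that differs from the empty vector in either.

Appearance cannot prove cleavage, so I also need thin-layer chromatography. I will take plugs under the growth, inside each zone, at its edge, far away and from the control, then melt them at 100°C. I will run 0.5 µL of each on silica against levan, fructose, sucrose, 1-kestose and nystose, developing twice in chloroform, methanol and water (90:65:15) in the hood. After sugar staining, intact levan should sit at the origin. A ladder confined to the clone's surroundings supports internal cutting.

These appearances are known for just one enzyme and levan pairing, so I will chromatograph one plate before scoring the rest.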